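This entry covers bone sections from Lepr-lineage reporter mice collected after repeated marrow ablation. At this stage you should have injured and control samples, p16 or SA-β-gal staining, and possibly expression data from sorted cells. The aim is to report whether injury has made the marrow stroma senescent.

1. Co-stain with perilipin and LepR, because injury generates reporter-bearing adipocytes that can hold most of the signal.
2. Trace positive nuclei through z-stacks, since fat cell rims resemble stroma.
3. Score adipocytes, perilipin-negative LepR-positive stroma and other reporter cells separately, because pooling confuses altered fate with senescence.
4. Compare each type's density and positive fraction with controls, using per-animal values. Only a higher fraction within stroma supports a stromal claim.
5. Never assign staining from sorted-cell qPCR, as that mixed preparation lacks most mature adipocytes.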